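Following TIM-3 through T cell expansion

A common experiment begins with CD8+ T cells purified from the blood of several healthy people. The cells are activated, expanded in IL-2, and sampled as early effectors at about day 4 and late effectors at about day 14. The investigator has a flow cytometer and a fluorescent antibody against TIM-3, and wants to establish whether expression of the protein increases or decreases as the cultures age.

Measure surface and total TIM-3 in parallel. Antibody cannot enter intact cells, and late effectors can keep much of their TIM-3 inside. Routine surface staining can therefore show a decline while the amount per cell is rising.

1. At each harvest, save cells from every donor for a whole-cell lysate. Label the remainder with a fixable viability dye and anti-CD8, then divide them into surface and total aliquots.
2. Incubate both with saturating anti-TIM-3 for 30 minutes on ice, and wash.
3. Fix both in 2% paraformaldehyde for about 15 minutes, wash, and permeabilize. Five minutes in 0.1% Triton is a reasonable starting point for clone F38-2E2. Check that the epitope and fluorophores survive.
4. Block with serum. Give the total aliquot the same conjugate for another 30 minutes, and the surface aliquot buffer alone. Wash twice and acquire.
5. Process fluorescence-minus-one controls identically. These miss the nonspecific binding that permeabilization adds, so titrate the second stain beforehand against TIM-3 knockdown cells or unstimulated Jurkat cells.

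Subtract the matched background from each median intensity to obtain surface signal S and total signal T. Report S(late)/S(early) and T(late)/T(early) separately for each donor. If the first is below one and the second above one, the cells contain more TIM-3 but display less. A decline in S/T suggests an inward shift, although this is only a relative index because fixation alters antibody binding.

The paired assay needs validating, so immunoblot the saved lysates, and rely on the blot if permeabilized staining fails. Confocal microscopy confirms location, and qPCR provides support. Surface CEACAM1, which may track surface TIM-3, is an optional addition.

Evidence for this pattern is limited to few donors and one culture system. Determine its size in your own cultures, and do not assume it extends to CD4+, tumor-infiltrating or chronically stimulated cells.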